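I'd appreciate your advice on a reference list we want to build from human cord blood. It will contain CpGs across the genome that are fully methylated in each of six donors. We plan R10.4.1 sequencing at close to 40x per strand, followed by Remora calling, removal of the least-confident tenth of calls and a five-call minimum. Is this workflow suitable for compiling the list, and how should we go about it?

Your workflow is suitable, because you are looking for fully methylated sites. In deep human data of this kind, almost all of them survive the standard filter.

Confidence filtering does cause trouble for projects that need complete coverage of CpG islands or of unmethylated sites. It pushes island sites below the call minimum disproportionately, and unmethylated sites go missing far more often than methylated ones. Those projects need losses counted by genomic context and may need a caller that keeps every call. The sites that belong on your list are barely affected, so that extra computing would buy you little.

Process all six donors in the same way, with consistent strand handling. Apply the filter, keep sites with at least five passing calls, and divide methylated calls by passing calls at each. Select the sites that meet your definition of fully methylated, then take those shared by all donors. Record the threshold and minimum in your methods, and run your ordinary coverage checks. You can start sequencing with the design as it stands.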